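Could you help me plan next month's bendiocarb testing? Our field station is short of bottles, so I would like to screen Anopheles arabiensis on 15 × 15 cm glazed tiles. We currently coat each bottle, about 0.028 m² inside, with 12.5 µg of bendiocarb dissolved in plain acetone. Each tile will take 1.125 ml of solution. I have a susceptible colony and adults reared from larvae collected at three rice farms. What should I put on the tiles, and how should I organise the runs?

Use the same dose per area as in your bottles, about 0.45 mg/m², and confirm it with your susceptible colony. This conversion breaks down for insecticides that need the adjuvant MERO, such as clothianidin and flupyradifurone, which can be about 10–200 times weaker on tiles. Your bendiocarb goes on in acetone alone and should perform similarly on both surfaces. You have no adjuvant to adjust and no reason to begin with a very wide dose search.

1. Divide 0.0125 mg by 0.028 m² to get the target of 0.446 mg/m².
2. Multiply by the tile area of 0.0225 m². Each tile needs about 10 µg, which in 1.125 ml means a solution of 8.9 µg/ml. If your bottle solution is 12.5 µg/ml, make 10 ml of it up to 14 ml with acetone.
3. Spread the solution evenly over clean, level tiles. Coat others with acetone only, so that you can recognise deaths from handling.
4. Keep the drying, exposure and scoring times of your bottle protocol, and use adults of the same age and feeding status throughout. Write the timings down and hold them constant.
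5. Try the colony on independently coated tiles, with a few bottles beside them. You are looking for essentially complete kill in both formats and healthy solvent controls. Agreement between surfaces is approximate, so this ordinary check is worth doing.
6. Test the three farm samples, including colony mosquitoes in every session. If the colony survives, check the stock, coating and timing before interpreting that day's field results.
7. Record the numbers exposed and dead for each tile, and summarise mortality by farm with confidence intervals.

Survival among farm mosquitoes when the colony dies is a sign of possible resistance. Save your remaining bottles for parallel checks and confirmation, because tile discriminating doses have not been validated and a formal report should rest on the standard assay.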